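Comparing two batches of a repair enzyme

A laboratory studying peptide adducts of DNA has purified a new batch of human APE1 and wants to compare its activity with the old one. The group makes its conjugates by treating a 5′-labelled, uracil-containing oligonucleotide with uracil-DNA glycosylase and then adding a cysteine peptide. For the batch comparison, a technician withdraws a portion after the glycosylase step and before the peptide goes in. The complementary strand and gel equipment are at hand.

The choice of assay depends on what occupies the lesion site. When a peptide has converted an abasic site into a thiazolidine, APE1 barely cuts it in standard buffer, and the experiment needs low magnesium, pH 6.8 and a 3′ label to confirm the product. This portion was withdrawn before any peptide was added. It contains ordinary abasic sites, so the standard assay is the right one.

1. Prepare 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA.

2. Anneal 60 fmol of labelled strand with 200 fmol of complement for each 10 µl reaction. Use the DNA promptly and avoid heating it, because abasic sites break readily.

3. Dilute both enzyme batches in the same BSA-containing buffer, and start reactions at 30°C with 0.1 nM APE1. Expect this amount to cut most of the substrate within about ten minutes.

4. Withdraw samples at zero and at several early times, such as 0.5, 1, 2, 5 and 10 minutes. Stop each in formamide loading solution containing more EDTA than the magnesium carried into it.

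5. Run a reaction without enzyme to measure spontaneous breakage, and a lesion-free duplex to detect contaminating nucleases.

6. Resolve the samples by 20% urea-PAGE. Calculate the fraction cleaved as product divided by the sum of product and remaining substrate, then correct for the background without enzyme.

7. Plot the amount cleaved against time and take the slope of the early, linear portion. If cutting is too fast to give one, dilute both batches equally and repeat. Divide each slope by the enzyme concentration and compare the results across replicate reactions.

The 5′ label is sufficient here, because cleavage of ordinary abasic DNA is exactly what is being measured. A batch that cuts more slowly can be taken to have lower activity per amount of protein. Report the ratio of activities together with the substrate, buffer and temperature.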